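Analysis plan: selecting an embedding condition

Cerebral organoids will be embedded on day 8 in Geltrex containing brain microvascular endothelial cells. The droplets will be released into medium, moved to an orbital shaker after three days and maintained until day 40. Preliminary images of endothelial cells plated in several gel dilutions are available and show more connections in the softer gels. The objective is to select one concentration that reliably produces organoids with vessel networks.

The reference condition will be 80% Geltrex, compared with 70% and 90%. Every droplet will contain 50,000 cells in 25 µL.

The preliminary images will not be used to exclude concentrations. They describe growth within gel, whereas an embedding droplet degrades and hands its cells to the expanding organoid, where networks can form even from a gel that performs poorly alone. They also omit handling. Droplets break easily at 60%, so following the plate ranking, or compromising with it, risks a choice 20 to 40 percentage points too dilute.

We will report intact droplets as a fraction of all those embedded, after transfer and throughout shaking. Droplet area will be tracked because denser gel delivers cells later. Network outcomes will be CD31-positive coverage, junction density and free ends on organoids, with ingrowth confirmed in sections. These outcomes do not establish perfusion or barrier function.

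We will retain 80% and dilute only if its organoid networks are inadequate and the softer droplets survive. This local check is needed because the starting value comes from one laboratory and may vary between lots.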